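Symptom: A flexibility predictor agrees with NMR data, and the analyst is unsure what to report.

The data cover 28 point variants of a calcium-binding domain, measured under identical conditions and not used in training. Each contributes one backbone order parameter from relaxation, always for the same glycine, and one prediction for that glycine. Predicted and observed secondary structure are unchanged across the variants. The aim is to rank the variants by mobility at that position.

Diagnosis: Agreement can mislead when a correlation runs along a chain containing different structural classes. Because loops tend to be more mobile, a program gets credit just for locating them, and it must then be tested against a ranking of predicted coil over strand over helix. This comparison follows a single position whose class never changes. That ranking would tie all 28 variants, so it cannot explain the agreement. The ordinary correlation is appropriate.

Action: Convert each order parameter to 1−S² so that larger values mean greater mobility, and make sure the predictions run in the same direction. Rank both columns, sharing ranks equally among ties, and calculate the Pearson correlation between the ranks. Obtain a p-value by shuffling predictions among variants and a confidence interval by resampling variants. Include a scatter plot with experimental error bars, because differences smaller than the measurement error cannot be ranked reliably.

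Interpretation: A clearly positive correlation shows that the program ranks mobility at this glycine across these variants. Other positions and proteins need their own validation.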